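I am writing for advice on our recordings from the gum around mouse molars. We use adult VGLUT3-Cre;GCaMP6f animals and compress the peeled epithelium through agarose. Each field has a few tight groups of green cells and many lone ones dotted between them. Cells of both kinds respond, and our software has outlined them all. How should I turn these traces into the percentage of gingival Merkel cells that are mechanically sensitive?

The lone cells are what catch my attention. With this driver in gingiva, nearly all clustered cells are Merkel cells, but expect roughly four in five scattered cells to lack the Merkel marker keratin 8. Other epithelial cells also respond to compression, so pooling every outline would contaminate both your numerator and your denominator.

Sort the cells by arrangement without looking at their traces, and retain only those in clusters. Verify that choice with GFP and keratin 8 whole mounts, calculating double-positive cells over GFP-positive cells separately for grouped and lone cells. Stay with your present line, since Atoh1-CreERT2 can label mostly non-Merkel cells in oral tissue.

Within each cluster, give every 9–12 µm cell body its own outline. Correct motion and background, remove defocused frames, and calculate (F − F0)/F0 from baseline fluorescence F0. Drop cells that never return to rest. Then take the clustered cells that respond to 75 mM KCl and report what percentage also responded to compression. Do not be alarmed if it is only around 20%.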